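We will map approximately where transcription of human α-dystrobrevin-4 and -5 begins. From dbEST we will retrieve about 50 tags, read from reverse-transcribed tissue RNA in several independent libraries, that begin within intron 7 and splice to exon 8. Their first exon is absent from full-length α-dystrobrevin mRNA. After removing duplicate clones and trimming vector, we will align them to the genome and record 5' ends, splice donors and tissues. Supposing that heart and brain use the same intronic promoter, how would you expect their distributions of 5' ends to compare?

The telling detail is that these tags begin in an exon absent from full-length mRNA and are spliced to exon 8. Reverse transcriptase stalling can produce shared false 5' ends, but a truncated copy of the full-length message could not acquire that exon, and unspliced precursor would lack the junction. Incomplete copying of the short transcripts will merely shift some ends downstream, which is acceptable for approximate mapping.

With a shared promoter, heart and brain should give largely overlapping clusters of 5' ends in intron 7, probably using the same splice donor. Expect scatter of roughly tens of bases, with a tail of shorter clones. The most upstream ends in each cluster will best locate the start region.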